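Can a peak be exactly where you expect and belong to something else? In brain magnetic resonance spectra, one peak is routinely assigned to myo-inositol. In mouse lumbar spinal cord, it probably comes mostly from glycine, which resonates at almost the same frequency. A label carried over from familiar material conceals any newcomer that shares its coordinate.

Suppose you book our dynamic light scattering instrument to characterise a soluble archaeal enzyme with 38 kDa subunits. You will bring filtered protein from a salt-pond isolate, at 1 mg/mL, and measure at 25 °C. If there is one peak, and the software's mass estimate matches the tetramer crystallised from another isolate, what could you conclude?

You could conclude that the particles diffuse about as a tetramer would. Hydrodynamic radius is your shared coordinate, and the crystal supplies the inherited label. The software assumes a shape, and the instrument cannot resolve neighbouring oligomers, so you could overstate the tetramer's share or report one that is absent. A sizing column is no independent confirmation, since hexamers can elute like tetramers there.

Before assigning a state, compare the two isolates' sequences. One cysteine can change a bacterial enzyme's assembly, which is reason to check yours. Run SDS-PAGE with and without reductant. Then book mass photometry near 100 nM and multi-angle light scattering at three loading concentrations, remembering that the latter averages unresolved species. If chains are disulfide-linked, include DTT-treated samples. Report each mass with its concentration, buffer, redox state and sequence variant.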